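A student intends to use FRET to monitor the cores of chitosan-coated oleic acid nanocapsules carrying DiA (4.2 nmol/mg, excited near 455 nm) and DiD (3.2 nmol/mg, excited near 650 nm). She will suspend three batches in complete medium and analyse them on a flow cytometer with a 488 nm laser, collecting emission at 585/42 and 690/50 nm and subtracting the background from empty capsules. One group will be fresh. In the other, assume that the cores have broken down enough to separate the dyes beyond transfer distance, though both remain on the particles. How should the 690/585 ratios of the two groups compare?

The 488 nm laser excites DiA efficiently. In fresh cores, the dyes are at roughly millimolar concentrations, close enough for DiA to transfer energy to DiD. This reduces donor emission at 585 nm and increases acceptor emission at 690 nm. Once the dyes separate, donor emission recovers and sensitised acceptor emission disappears.

Direct excitation of DiD could add to the 690 nm signal, but 488 nm is about 160 nm below its absorption peak, where it absorbs at roughly a percent or so of its maximum. Both groups also retain the same amount of DiD, so this small contribution is shared and cannot produce the difference. Together with the long emission tail of DiA, it simply leaves some signal in the 690 nm channel when there is no transfer.

The fresh capsules should therefore have a clearly higher 690/585 ratio in all three batches. In the broken-down group, the 585 nm signal will rise and the 690 nm signal will fall, bringing the ratio to a low but nonzero baseline.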